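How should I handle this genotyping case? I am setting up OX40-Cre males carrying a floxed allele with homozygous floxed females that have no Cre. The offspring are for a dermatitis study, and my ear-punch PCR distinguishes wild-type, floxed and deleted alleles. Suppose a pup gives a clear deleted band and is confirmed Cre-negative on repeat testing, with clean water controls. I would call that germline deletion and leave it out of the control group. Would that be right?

Yes, that is the right call. A deleted band from an ear punch is ambiguous when the mouse itself carries OX40-Cre. The driver recombines a Rosa26 reporter in healthy epidermis and hair follicles, so a biopsy from a carrier may contain deleted copies of a floxed gene without any germline event. In that setting, you would measure deletion in sorted keratinocytes, T cells and B cells before rejecting the animal.

Your pup is Cre-negative. Neither its epidermis nor its T cells can make the enzyme, so they cannot have generated the band locally. Germline recombination can occur through OX40-Cre fathers, and the father is the only source of Cre in your cross. Handle it in the ordinary way.

First, record the pup as carrying an inherited deleted allele. It should also show a floxed band from its mother. If you have any concern about tissue carried over on the punch, take a fresh sample with clean instruments.

Second, remove it from the control group and from breeding for the conditional line. It has one deleted copy throughout its body and can pass that copy to its offspring.

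Third, test the other Cre-negative pups from that father with the same three-allele assay. An assay that detects only floxed and wild-type alleles can make a floxed/deleted mouse look homozygous floxed.

Fourth, remember that Cre-positive siblings can inherit the deletion too. Their ear bands will not settle the matter, so test sorted B cells from any you want to use.

Finally, pass Cre through mothers in future crosses. This is a cheap precaution against germline recombination, although it does not stop epidermal recombination in Cre-positive offspring.

For the pup you describe, no cell sorting is needed. Score it as a germline deletion and exclude it.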